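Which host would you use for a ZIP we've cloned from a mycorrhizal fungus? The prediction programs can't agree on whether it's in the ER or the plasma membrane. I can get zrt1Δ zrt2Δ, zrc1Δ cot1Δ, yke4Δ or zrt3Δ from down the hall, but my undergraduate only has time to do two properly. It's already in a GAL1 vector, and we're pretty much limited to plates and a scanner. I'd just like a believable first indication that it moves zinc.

I'd use zrt1Δ zrt2Δ and zrc1Δ cot1Δ. The first gives the most convincing result if any protein reaches the plasma membrane. The second is very sensitive to cytosolic zinc, so it may reveal activity from either location as poorer growth. The yke4Δ and zrt3Δ phenotypes are subtler and harder to score on plates.

For zrt1Δ zrt2Δ, use selective 2% galactose plates with 1 mM EDTA and roughly 0, 100, 300 and 600 µM zinc, and look for rescue. For zrc1Δ cot1Δ, omit EDTA and try 0, 25, 50, 100 and 250 µM added zinc, looking for inhibition that worsens with dose relative to empty vector. Include plain galactose and glucose plates for both.

Pregrow three independent transformants in raffinose, spot tenfold dilutions from OD 0.5, and scan on days two to five at 30 °C. Put empty vector on every plate, and borrow a ZRT1 plasmid as a positive control. Check first that both strains grow on galactose, since some lab backgrounds do so poorly.

An ER ZIP may slow even zrt1Δ zrt2Δ on plain galactose, possibly through excess cytosolic zinc. If that happens, add a galactose plate with 20 µM TPEN (less if the vector strain struggles), which enters cells, unlike EDTA. Better growth of the ZIP strain itself is consistent with zinc transport into the cytosol. To check further, mutate a conserved histidine in transmembrane helix 4 or 5. Losing the effect suggests transport, provided the mutant is still expressed. If both hosts show nothing, get a GFP fusion looked at before trying a third.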